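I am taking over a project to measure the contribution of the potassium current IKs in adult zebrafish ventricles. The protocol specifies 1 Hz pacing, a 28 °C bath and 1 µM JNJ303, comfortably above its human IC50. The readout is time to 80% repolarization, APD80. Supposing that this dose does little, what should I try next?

My instinct is to go tenfold higher, but then I would be adjusting a reagent until it gave the expected answer. Whatever else it affected along the way would be booked to its nominal target. Honey researchers face that accounting error when catalase, added to destroy peroxide, also blunts the antibacterial compound methylglyoxal. For me, a delay from another current would masquerade as IKs.

Indeed, 10 µM JNJ303 does lengthen APD80, by around 15%. Since its IC50 on zebrafish Kv7.1/KCNE1 is above 100 µM, that apparent success would probably be off-target.

I will try 100 µM chromanol 293B instead, which does block the fish channel. Its effect is only about 10%, so I need time-matched controls. I will look for an increase in APD80 − APD25, the late phase, and for greater prolongation after half an hour of IKr block with 10 µM E4031. JNJ303 produces neither detectably, and I want both before I write down IKs.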